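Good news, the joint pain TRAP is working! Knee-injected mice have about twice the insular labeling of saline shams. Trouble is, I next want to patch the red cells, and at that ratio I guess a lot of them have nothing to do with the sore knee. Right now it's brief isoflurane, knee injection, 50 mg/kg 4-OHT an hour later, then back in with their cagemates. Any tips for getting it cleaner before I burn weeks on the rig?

Twofold is a workable start, but you're right that roughly half the red cells could be background. My best bet is to move 4-OHT further from the isoflurane and needle. The CreER they induce lingers, so both groups are probably still tagging that experience at one hour, whereas a sore knee should keep driving activity after it fades.

I'd pilot these changes with three or four mice per group and matched shams:

- Tag when the knee is sore but the procedure is over. For carrageenan, try four to six hours, and for CFA, one to three days. MIA usually allows a week or more. Later tagging favors cells active in sustained pain and may miss those active only at onset. If you want those, or use something brief like capsaicin, keep 4-OHT close to the injection and minimize anesthesia instead.
- Quiet the tagging window. Give five days of handling and saline injections, dose in the housing room, and leave mice undisturbed for six hours. Keep feeding consistent, since the insula responds to taste, hunger and thirst.
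- House shams apart from sore mice, because a cagemate's pain can recruit the insula. Same-treatment pairs set up a week ahead avoid the stress of sudden isolation.
- Try 25 to 30 mg/kg 4-OHT only after fixing the timing. It may just thin both groups without improving the ratio.

Include a group given only 4-OHT. If shams are well above it, the procedure is your background, and if they match, work on housing and the 4-OHT injection itself. The best delay for the insula is uncertain, so pick the one where shams approach that baseline and sore mice stay high, even if you get fewer red cells. If the delayed pain signal is weak, add gentle, standardized knee flexion around dosing in both groups.

Before patching, wait about two weeks, stimulate the knee again and stain for Fos 90 minutes later, comparing overlap with red cells against shams. Map enrichment by layer and subregion, starting with the contralateral posterior insula, since a local hotspot may already be much better than twofold.

If you reach three or fourfold there, I'd start recording. If it stays at two, a retrograde label from a target such as the amygdala can narrow the population. Either way, patch unlabeled neighbors and red cells from shams for comparison.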